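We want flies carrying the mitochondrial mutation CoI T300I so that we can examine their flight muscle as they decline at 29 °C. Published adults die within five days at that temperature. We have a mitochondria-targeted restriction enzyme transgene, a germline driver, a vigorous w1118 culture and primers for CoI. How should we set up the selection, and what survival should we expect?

Start from what a survival curve measures. Selection recovers a changed site on an existing mtDNA molecule, and every other site comes from the mother. A published curve therefore describes the mutation together with its donor's haplotype.

Next, suppose a second variant matters only when the mutation is present. Donors with either version will look healthy, and their mutants will read identically at CoI, yet survival will differ. T300I behaves this way: it is heat-lethal with leucine at CoIII residue 109 and essentially harmless with proline. Most stocks, including the w1118 tested, have proline, so your mutant would probably live normally. Males transmit no mtDNA, so backcrossing cannot repair this.

The procedure follows directly.

1. Sequence candidate donors' mtDNA coding regions, including the driver's, and compare them with the original mutant's.
2. Choose the closest match with homoplasmic leucine 109.
3. Use that lineage's females throughout, bringing in transgenes through males.
4. Confirm both sites and homoplasmy, and backcross mutants and donor controls to one nuclear background.

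Only then predict early death, and pilot it before collecting muscle.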